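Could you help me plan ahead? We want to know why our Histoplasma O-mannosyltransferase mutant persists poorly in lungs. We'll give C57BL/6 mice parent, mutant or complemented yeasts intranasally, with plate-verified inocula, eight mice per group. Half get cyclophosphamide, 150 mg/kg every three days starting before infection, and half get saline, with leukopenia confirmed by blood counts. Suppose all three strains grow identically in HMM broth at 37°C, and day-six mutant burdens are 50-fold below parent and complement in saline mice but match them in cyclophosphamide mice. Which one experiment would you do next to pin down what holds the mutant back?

Rescue by cyclophosphamide would make it tempting to start depleting leukocyte subsets, so it is worth asking how much that result establishes. Unequal dosing or a stray mutation would be poor explanations, given the plated inocula and the complemented strain. Direct drug action on the yeast is also unconvincing, because it would hardly erase a disadvantage specific to the mutant. Provided mutant burdens actually rise, something that depends on the host response is responsible.

That could be leukocyte killing. Reduced mannosylation might expose wall glucan or weaken the yeast against phagocyte defences. However, cyclophosphamide is too broad to identify an effector, and day six is early for the T cell response that normally controls Histoplasma. Innate attack remains possible, but removing leukocytes also removes much of their cytokine output, and with it, potentially, any rise in body temperature.

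Temperature matters particularly for this mutant. O-mannosylation supports the folding of secreted proteins and the integrity of the wall, and fungi short of it often tolerate heat poorly. Your broth comparison covers only 37°C, whereas yeasts in the lung sit at core temperature, which can reach about 38°C in an active mouse and may go higher with inflammation. A strain with a slightly lowered ceiling could look normal in culture, stall in saline mice and recover in cooler, leukopenic ones. A 50-fold gap is under six doublings in six days, so slower growth alone could produce it. An antibody depletion could blunt fever too, leaving the same ambiguity.

I would next grow all three strains in HMM at 37, 38, 39 and 40°C, following viable counts over several days. Record core temperatures in both arms of the planned infection, since infected mice can also become hypothermic. Selective mutant failure at temperatures reached only by saline mice would implicate heat, while equal growth throughout would justify pursuing immune effectors. Heat sensitivity is my leading guess, held with moderate confidence, and testing it costs no additional animals.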